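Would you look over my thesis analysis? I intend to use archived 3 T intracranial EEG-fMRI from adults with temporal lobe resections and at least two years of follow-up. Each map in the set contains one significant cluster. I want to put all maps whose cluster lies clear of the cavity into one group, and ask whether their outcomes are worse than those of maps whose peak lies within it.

What a spared peak means depends on whether some other significant cluster was resected. In confident maps with several clusters, removing a weaker one often accompanies a good outcome, while removing none predicts a poor one, so a single "spared" group misleads. Your maps have one cluster each. There is no weaker one to remove, and every map with a spared cluster is fully discordant. Your grouping is right.

Run it as follows.

1. Use each discharge type's positive responses, thresholded at z > 3.1 and cluster P < 0.01.

2. Screen for confidence, since unscreened maps are unreliable guides to failure. The medium criterion is 0.0813·z1 + 0.6135·(z1 − z2) > 1, and the high criterion is 0.025·z1 + 0.080·(z1 − z2) > 0.302. Here z1 is your cluster's peak, and z2 would ordinarily be the runner-up's. State what you substitute for it, bearing in mind that using the 3.1 threshold is stricter than using zero. Keep maps of at least medium confidence.

3. Coregister the cavity. Maps with the peak inside are fully concordant, and those with the cluster untouched form your discordant group. A cluster that overlaps the cavity with its peak outside but within 2 cm is partially concordant, and is listed as indeterminate.

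4. Cross your two main groups with Engel I–II versus III–IV and apply Fisher's exact test. Say that the counts are maps, as a patient may provide more than one. Expect good outcomes for only around half of the concordant maps.

5. Because results vary from lab to lab, confirm that your discordant cases really do fare poorly, counting patients once each and recording the extent of resection. Individual predictions would need validation, including enough such cases.

Go ahead with the single discordant group you proposed.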